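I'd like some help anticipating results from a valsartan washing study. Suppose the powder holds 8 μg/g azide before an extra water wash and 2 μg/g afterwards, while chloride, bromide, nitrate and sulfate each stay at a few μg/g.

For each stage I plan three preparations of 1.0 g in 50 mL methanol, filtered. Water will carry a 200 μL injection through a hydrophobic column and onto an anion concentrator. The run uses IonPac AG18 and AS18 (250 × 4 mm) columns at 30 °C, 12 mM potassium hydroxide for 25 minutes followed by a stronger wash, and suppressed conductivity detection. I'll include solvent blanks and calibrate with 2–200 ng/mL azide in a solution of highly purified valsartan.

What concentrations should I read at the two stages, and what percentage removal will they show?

Your preparations contain 20 mg of valsartan per mL, so each μg/g in the powder gives 20 ng/mL in solution. If the result were wrong despite clean blanks and a good calibration, I would look for something present in the real powder but absent from the purified valsartan.

The obvious candidate is another anion under the azide peak, since conductivity cannot identify it. Complete overlap with 3 μg/g nitrate would add roughly 2 μg/g of apparent azide at both stages, turning 75% removal into about 60%. That requires nearly coincident peaks, however. Chloride elutes much earlier, and weak hydroxide retains divalent sulfate strongly. Bromide and nitrate are the nearer neighbours, but a 250 mm AS18 at 12 mM gives them a slow separation, and their peaks will be comparable to azide in size. With only about 10 ng of each injected, there is no overload or large tail to hide it. Substantial interference is therefore unlikely, and one standard spiked with the four anions would confirm the resolution.

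Your calibration also cannot see azide lost before it dissolves. Valsartan dissolves readily in methanol at this concentration, releasing any trapped salt, and these traces are far below the solubility of sodium azide, so little should remain on the filter. Downstream, any effect of methanol or valsartan on trapping is shared by your matrix-matched standards.

You should read about 160 ng/mL before the wash and 40 ng/mL afterwards, corresponding to 32 ng and 8 ng per injection. Both fall within your calibration range, convert back to 8 and 2 μg/g, and show 75% removal.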